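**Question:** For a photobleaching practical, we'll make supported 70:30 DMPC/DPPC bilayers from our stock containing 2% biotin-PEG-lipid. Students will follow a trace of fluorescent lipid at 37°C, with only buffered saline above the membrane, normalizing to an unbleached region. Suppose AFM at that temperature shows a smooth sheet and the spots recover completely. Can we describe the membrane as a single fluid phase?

**Best answer:** Fading during imaging would be the usual objection, but your normalization corrects for it.

The recipe does catch the eye, because it finishes melting near 31°C, and a barely melted material can change state if it is modified after inspection. With these lipids, attaching neutravidin apparently creates tiny gel islands, which are absent from the bare scan and don't prevent full recovery.

That requires protein to bind the anchors, however, and yours will sit unoccupied under saline. The membrane under the AFM tip is the same material that the students will bleach, so nothing intervenes to make the image out of date.

So yes, the phase diagram, smooth topography and complete recovery would together support the ordinary reading. Call it a single fluid phase and run the practical as planned, calculating D = 0.224w²/t from the radius and recovery half-time of a brief, uniform circular bleach.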